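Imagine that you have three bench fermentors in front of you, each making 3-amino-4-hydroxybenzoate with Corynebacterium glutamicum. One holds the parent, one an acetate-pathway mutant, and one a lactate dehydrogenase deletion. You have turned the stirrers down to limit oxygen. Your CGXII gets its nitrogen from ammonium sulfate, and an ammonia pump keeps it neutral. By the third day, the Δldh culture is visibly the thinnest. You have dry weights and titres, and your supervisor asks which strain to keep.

Most of you will say that it cannot regenerate NAD+, and throw it out. But look at the ammonia bottles. Less acid means less pumping, so that culture received less nitrogen. And what does standard CGXII contain that yours doesn't? It contains urea. Without it, Δldh can lose about half its growth, and with it, the strain can keep up with its parent.

So test the medium first. Run parent and mutant in replicate, with and without five grams per litre of filter-sterilised urea. Keep the ammonium sulfate, match stirring, air and volume, and have acid ready in case the pH climbs. Do this even if your sums say nitrogen is plentiful, because urea also releases CO2, which might help through succinate formation. We don't know the mechanism, and the evidence is slender, which is why you run both conditions.

For your shortlist, divide titre by dry weight at the same hour, checking that the titre itself is worthwhile. Then race the rescued candidate against the parent in fed-batch, both with urea, on titre, yield and volumetric productivity. Expect a narrower margin, but your thinnest culture may win.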